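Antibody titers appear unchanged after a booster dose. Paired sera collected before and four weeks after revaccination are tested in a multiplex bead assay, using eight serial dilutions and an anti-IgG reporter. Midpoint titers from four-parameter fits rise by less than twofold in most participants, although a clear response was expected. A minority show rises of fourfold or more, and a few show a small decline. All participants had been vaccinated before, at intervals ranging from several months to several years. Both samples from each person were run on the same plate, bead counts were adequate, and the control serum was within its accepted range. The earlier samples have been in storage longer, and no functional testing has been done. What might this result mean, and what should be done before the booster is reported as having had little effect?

The midpoint titers may be hiding a response. In bead assays, sera can plateau at very different heights, and a curve that rises without shifting sideways keeps the same midpoint. This varies by platform, so first overlay each pair's unscaled curves. If plateaus differ, compare background-subtracted area under the curve over the same log-dilution range, or the signal at one dilution such as 1/100. Ratios of these are not fold changes in concentration.

If plateaus match, the likeliest explanation is that many participants started with high titers, leaving little room for a fold rise. Small declines probably reflect assay variation. Plot post-booster against baseline titers on log axes, marking time since last vaccination. If the large rises cluster among people with low baselines and long intervals, this explanation fits.

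Also consider these possibilities:

- The dilution series may miss the true midpoint. If curves lack a plateau or stay at a shared ceiling, rerun about a dozen pairs with further dilutions and interpolate against a reference serum. Check the raw curves for a prozone too.
- The beads may miss the boosted antibodies. Confirm that the antigen matches the vaccine, and compare a few pairs by an independent quantitative ELISA.
- Antibody quality may have improved without much change in quantity. Test 15 to 20 pairs for neutralization or another relevant function, adding avidity if possible.

Storage is an unlikely cause, since degradation of the earlier samples would exaggerate the rise.

Report geometric mean fold rises with confidence intervals, stratified by baseline, and the proportion above any established protective threshold. If low-baseline participants also fail to respond in both binding and functional tests, a weak response is credible, and vaccine handling deserves review. Until then, say only that midpoint titers rose less than twofold in most participants at four weeks.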